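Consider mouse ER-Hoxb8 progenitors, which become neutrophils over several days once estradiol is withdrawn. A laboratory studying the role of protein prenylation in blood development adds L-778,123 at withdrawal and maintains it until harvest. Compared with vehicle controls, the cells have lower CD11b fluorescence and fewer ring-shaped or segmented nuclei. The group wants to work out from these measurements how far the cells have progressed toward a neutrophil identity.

Start with what produces the fluorescence. As a rough model, S = M × P × D, where S is surface signal, M is marker mRNA, P is protein per transcript, and D is the fraction delivered to the membrane.

Using S to follow the differentiation program assumes that treatment leaves P and D unchanged. Delivery, however, depends on prenylated proteins. A small S could therefore mean either a small M or a small D.

Nuclear shape would resolve the ambiguity only if the drug had no separate effect on it. Yet L-778,123 prevents lobulation in differentiating HL60 cells. It also impairs the burst and halts growth on its own. The way out is to measure M directly.

1. To separate induction from drug effects, culture cells with and without estradiol, each with inhibitor or vehicle.
2. At the usual harvest, assay Itgam, Itgb2 and Jaml by RT-qPCR, keeping those that rise in the vehicle withdrawal control.
3. Each PCR cycle ideally doubles the product, so starting abundance is proportional to 2^(−Ct). Correct for input with ΔCt = Ct(target) − Ct(reference). Test the reference for stability, as ribosomal expression drops during maturation.
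4. Subtract the ΔCt of vehicle-treated cells kept in estradiol. This gives ΔΔCt, and relative abundance is 2^(−ΔΔCt).
5. Infer an active program if treated cells reproduce the withdrawal control's pattern, far above both estradiol cultures. Infer a block only if M also stays low in viable cells.
6. Because high M does not guarantee function, give D a chance to recover. Wash duplicate withdrawal cultures at 24 hours, continue without drug or estradiol, and compare their surface markers and respiratory burst with those of unwashed cultures. Recovery counts even without nuclear segmentation, although by itself it cannot exclude a reversible block.

The effect on D is inferred, and the supporting evidence is confined to this drug in HL60. Check the timing in mouse cells, and judge intermediate values against the scatter between independent experiments.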